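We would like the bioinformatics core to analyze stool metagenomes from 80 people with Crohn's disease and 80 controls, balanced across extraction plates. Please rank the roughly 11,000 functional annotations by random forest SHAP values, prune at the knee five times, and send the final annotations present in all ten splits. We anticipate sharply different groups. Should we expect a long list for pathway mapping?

Plate effects would normally be our first question, but your balanced layout keeps them from posing as disease.

We're more concerned that the deliverable must survive many successive cuts without a single failure. Under such a rule, inconsistent ranking is as fatal as irrelevance. A performance score gives little warning, since a few strong predictors can hold it up.

Each annotation here faces five cuts in each of ten splits. Sharply different groups may need very few annotations for classification, so you could receive an excellent AUC and a nearly blank list. Your pathway map would then understate how much differs in Crohn's disease.

The ranking metric alone can determine whether anything remains. We suggest starting with Gini importance, which can select more repeatably than SHAP when averaged. Not every lab finds this, so please compare the selection frequencies we'll send for both metrics on matching splits.

For Gini, we would fit 20 forests per training set, varying the seed and validation subset, and apply the knee to their mean normalized importances. Please also request all five rounds. Begin with the one with the highest median AUC, and if its list is very short, inspect rounds one and two for annotations to map.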